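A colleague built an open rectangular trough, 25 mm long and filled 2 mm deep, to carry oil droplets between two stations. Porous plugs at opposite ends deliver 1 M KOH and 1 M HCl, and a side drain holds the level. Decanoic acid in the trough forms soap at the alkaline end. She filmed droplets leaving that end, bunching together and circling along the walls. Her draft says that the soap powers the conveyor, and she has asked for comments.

The film cannot yet support that claim, because molar feeds can stir a layer this deep without soap. Estimate the buoyant speed as Δρgh³/(48μL), with density difference Δρ, depth h, viscosity μ and length L. A contrast of about 30 kg/m³ gives roughly 2 mm/s before dilution. The direction of travel does not settle the matter, since both feeds are denser than the bath and the drain complicates the flow.

The most useful next run keeps both feeds, their rates and the depth unchanged, but leaves out the decanoic acid. She should map circulation by particle image velocimetry over about two minutes and separately record where droplets bunch. If the loops survive and the bunching vanishes, the soap is needed only for bunching, although a change in speed could reveal a contribution to flow. Feeding plain water would remove chemistry and density contrast together.

Surviving loops would not prove buoyancy, since heat and salt gradients remain. To test it, she should match the densities of both feeds and the bath with a barely surface-active additive and look for weaker flow.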